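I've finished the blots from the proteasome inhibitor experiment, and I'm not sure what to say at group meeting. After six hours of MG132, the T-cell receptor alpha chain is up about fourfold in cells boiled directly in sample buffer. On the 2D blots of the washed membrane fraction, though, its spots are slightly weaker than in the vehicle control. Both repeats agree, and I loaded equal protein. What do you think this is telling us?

Most likely, MG132 is stabilising TCR alpha, but the extra protein isn't reaching your 2D spots. The fourfold rise fits its known degradation by ERAD. I'd consider three explanations:

1. It has aggregated. Boiling SDS recovers material that IEF buffer leaves behind, and large aggregates can disappear in the first low-speed spin. Check both pellets. If your washes contain Triton or a similar detergent, they may make disulfide-linked membrane aggregates larger and harder to dissolve, so compare unwashed membranes extracted directly in reducing IEF buffer.
2. It has left the membrane. TCR alpha can be retrotranslocated and deglycosylated when proteasomes are blocked, ending up in your cytosol or washes. Look for a faster band matching a PNGase F-treated control.
3. It has moved on the gel. Deglycosylation makes it smaller and more acidic, while ubiquitination spreads it upwards. Inspect longer exposures of the whole blot.

I wouldn't interpret the slight decrease yet, since equal protein loading can mislead if treatment changes the fraction's composition.

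Next, repeat the fractionation with 20 mM N-ethylmaleimide to preserve ubiquitin conjugates. Run equal cell equivalents of total lysate, low-speed pellet, cytosol, washes, IEF extract and SDS-boiled residue on one 1D blot. If the increase is in the IEF extract, suspect shifted spots or poor strip entry.

At group meeting, you could say: "MG132 raises total TCR alpha about fourfold in both experiments, without increasing the membrane forms resolved in 2D. I suspect the extra is aggregated or dislocated, and I'm checking the discarded fractions next."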